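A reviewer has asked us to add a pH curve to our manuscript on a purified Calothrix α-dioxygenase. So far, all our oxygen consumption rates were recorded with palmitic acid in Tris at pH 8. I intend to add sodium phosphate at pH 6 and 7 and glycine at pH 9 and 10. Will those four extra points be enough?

Change the lower points first. Phosphate can depress α-dioxygenase rates severely, and with no overlap between buffers you would mistake that for a pH effect. A universal mixture, PIPES, HEPES or MOPS could mislead you too.

Working at 0.1 M, cover pH 6 with acetate, extend Tris–HCl across 7–9, and keep glycine–NaOH for 9–10. Show each buffer with its own symbol, including both pH 9 values. Because this behavior is documented for few enzymes, also run phosphate beside Tris at pH 7 to see whether yours shares it.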